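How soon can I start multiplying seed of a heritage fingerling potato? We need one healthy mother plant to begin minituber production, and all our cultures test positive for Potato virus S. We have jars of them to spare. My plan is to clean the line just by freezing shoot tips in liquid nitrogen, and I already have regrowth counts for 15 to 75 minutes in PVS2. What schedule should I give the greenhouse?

Most people would schedule around the exposure with the best regrowth, but those mother plants would probably remain infected. Extend PVS2 until just 3–5% of frozen tips form shoots, trying 120, 135 and 150 minutes at 22°C, and then treat a few hundred. Brief exposure, moderate overexposure and long exposure without freezing all tend to leave the virus behind. Allow at least six months after treatment, with RT-qPCR at three months and again after three in the greenhouse. This approach has little evidence behind it, so book multiplication only after both tests are negative.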